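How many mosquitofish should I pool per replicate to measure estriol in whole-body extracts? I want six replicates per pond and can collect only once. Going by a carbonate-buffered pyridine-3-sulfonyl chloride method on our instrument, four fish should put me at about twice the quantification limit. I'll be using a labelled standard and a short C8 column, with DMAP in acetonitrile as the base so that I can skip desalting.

Best answer: Your arithmetic borrows its sensitivity from a reaction that you won't be running. Whenever a helper ingredient is swapped, even for a textbook favourite, the yield can change, and every sample requirement calculated from it changes too.

For the close relative estradiol, DMAP with this reagent gives about 40% of the buffered yield. Poorer phenol deprotonation is one possible reason. The data are sparse, and I can only suspect the same of estriol. If so, twice the limit becomes 0.8 times the limit, and your only collection yields pools that you can't quantify.

Settle the base before the pool size. Quinuclidine in acetonitrile is the first choice, as it gives carbonate-level yields with estradiol. DMAP's record varies with the reagent, reaching about 70% with dansyl chloride and working with an activated aryl fluoride. Spike practice extracts with estriol, add enough quinuclidine free base to cover the HCl, and vary concentration and time to a plateau. Compare absolute areas with carbonate, desalting both for this test. Then measure the limit using your actual direct-injection procedure, and pool four fish only if that still leaves your twofold margin.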